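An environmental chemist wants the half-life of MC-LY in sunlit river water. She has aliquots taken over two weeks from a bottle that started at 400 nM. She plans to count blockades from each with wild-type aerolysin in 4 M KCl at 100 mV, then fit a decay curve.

Fitting raw counts assumes they track concentration, which fails when aerolysin stays occupied. With capture frequency f and dwell time τ, counts per second equal f/(1 + fτ). Concentrated early aliquots are therefore undercounted, and their two-level, stuck blockades depress counts further. Decay looks too slow.

Dilute each aliquot to at most 25 nM, initially sixteenfold or more, and use 160 mV to shorten τ. That ceiling is provisional, so verify that events have one level and clear. Convert inter-event frequencies using a matching calibration, correct for dilution, and fit ln(concentration) against time. For first-order decay, the half-life is −ln(2)/slope.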